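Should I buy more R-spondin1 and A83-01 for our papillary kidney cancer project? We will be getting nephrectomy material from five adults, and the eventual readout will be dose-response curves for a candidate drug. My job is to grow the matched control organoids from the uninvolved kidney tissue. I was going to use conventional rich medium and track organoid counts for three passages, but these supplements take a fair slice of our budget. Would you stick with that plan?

Yes, buy both. They are worth dropping when you are deriving tumour lines from common adult renal cell carcinomas, papillary included. Those lines nearly all need EGF but form without R-spondin1 or A83-01, and adding the pair risks giving an advantage to normal cells in the specimen.

You are growing the controls from uninvolved kidney, so normal cells are your intended product. They grow less well if either supplement is left out, and economising would leave you with less material for the curves. Follow the ordinary procedure.

1. Have the pathologist select tissue well clear of the mass and confirm that it is uninvolved. Use separate instruments and tubes to avoid carrying tumour across, and freeze a piece as the donor's reference.

2. Prepare your complete rich medium, with EGF, R-spondin1 and A83-01 at your lab's usual concentrations. Mark the bottle for normal kidney so that nobody swaps it with a tumour medium.

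3. Mince and digest the tissue with 10 µM Y-27632 present, and continue that inhibitor for the first seven days to support survival after dissociation.

4. Wash and count the cells, suspend them in cold Matrigel, and plate domes at a consistent density. Let them set at 37 °C before adding warm medium.

5. Refresh the medium every two or three days, and split when the domes become crowded. Count organoids at the same interval after each split so that your records are comparable.

6. Freeze early vials, then expand enough for every dose, replicate and vehicle well. That spares you from needing new tissue if a plate has to be repeated.

To size the purchase, multiply the volume per well by the number of wells and feeds across all five donors, and add a margin for repeats. Order enough of both supplements to make that volume of complete medium.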